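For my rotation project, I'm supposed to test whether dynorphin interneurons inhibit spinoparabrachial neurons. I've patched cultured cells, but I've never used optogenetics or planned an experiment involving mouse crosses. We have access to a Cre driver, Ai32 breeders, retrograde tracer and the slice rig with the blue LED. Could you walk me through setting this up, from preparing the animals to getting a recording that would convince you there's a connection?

You'll express ChR2 in dynorphin cells, patch retrogradely labelled projection neurons, and look for light-evoked IPSCs. Confirm that your driver is Pdyn-Cre, cross it to homozygous Ai32, and genotype the pups, keeping any Cre-negative littermates as controls. If it's an inducible CreER, plan on at least three weeks between tamoxifen and recording, since labelled cells may have too little opsin to fire before then. Start now and check surgical approval, because breeding to recording takes two to three months.

At four to six weeks, have an experienced colleague help you inject tracer into the lateral parabrachial nucleus, typically 200 to 300 nl of 0.5 to 1% fluorescent CTB. Choose red so that finding cells barely activates ChR2. Pilot the atlas coordinates, allow four to seven days for transport, and verify every injection site.

Cut 300 µm lumbar slices in cold sucrose solution and recover for 30 minutes at about 34°C. Parasagittal slices preserve more of the longitudinal connections. Search lamina I contralateral to the injection, and practise on spare animals first, since these cells are sparse and harder to see than cultured ones.

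First confirm that YFP-positive neurons fire to 1 to 5 ms blue pulses, starting around 5 mW/mm², since an absent IPSC means little otherwise. How fast they can follow is hard to predict, so measure spike probability and jitter at 0.1, 2 and 10 Hz with the light you'll use for mapping. Then patch traced cells with 3 to 5 MΩ pipettes and a low-chloride caesium internal, holding at 0 mV so IPSCs are outward. Collect 10 to 20 trials, 10 to 20 seconds apart. Use trains only at rates the dynorphin cells follow, or missed spikes could make a direct connection look indirect.

I'd be convinced by a reliable, short-latency IPSC with under about 1 ms jitter that survives 10 µM NBQX and 50 µM AP5, which matters because some dynorphin cells are excitatory. Loss in 1 µM TTX followed by rescue with 100 to 500 µM 4-AP is strong evidence for a direct connection, although failed rescue doesn't exclude one. Finish with 10 µM gabazine and 1 µM strychnine, added sequentially, to identify the transmitters. Report connected cells out of all tested, aiming for 15 to 20 across at least three to five mice.

Ai32 also labels cells that expressed dynorphin only during development, plus axons from elsewhere. Intraspinal Cre-dependent ChR2 virus in adults is the follow-up that addresses both.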